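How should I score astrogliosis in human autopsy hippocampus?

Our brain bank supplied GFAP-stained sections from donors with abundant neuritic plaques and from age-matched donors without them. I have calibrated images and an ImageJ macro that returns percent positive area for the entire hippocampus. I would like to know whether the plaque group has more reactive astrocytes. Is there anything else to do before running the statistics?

Best answer: Take a second measurement from each thresholded mask, counting only large connected patches. GFAP can build up beside plaques and fade in the intervening tissue. Your macro adds those changes together, so a donor with obvious focal gliosis could score below a control.

Keep the threshold constant and run Analyze Particles with a minimum size, unrestricted circularity, and Show set to Masks. Skip watershed and hole filling, which split or inflate patches. A minimum of 1400 µm² comes from 40 µm mouse sections at 10×. Human astrocytes are larger, so adjust it on pilot images until most single cells drop out and visible clusters remain. Lock it before comparing groups.

For each donor, divide summed positive area and summed retained area by summed region area, and multiply by 100. Present both for the whole hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare, since these can disagree.

Most published work finds that total coverage rises, and evidence for a fall is limited. See what your tissue does by inspecting overlays and trying neighboring settings.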